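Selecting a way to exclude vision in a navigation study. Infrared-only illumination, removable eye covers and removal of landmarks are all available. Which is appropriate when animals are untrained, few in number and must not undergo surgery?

Use infrared-only illumination. It excludes vision without touching the animal and is instantly reversible, so each individual can serve as its own control, which matters with small numbers.

Because the animals are untrained, teach them the task in dim visible light first. Otherwise, failure in darkness could simply mean they never learned what to do. Train to a criterion such as 80% correct on two consecutive sessions, lower the light over three to five sessions, then test light and dark in counterbalanced order. If the question is whether they can learn a route without vision, do that pretraining in a different arena and present the test layout only in darkness.

Choose 940 nm illuminators, since 850 nm units glow faintly red, and check that your cameras still give a usable image. Cover indicator LEDs and door gaps, then sit inside for 20 to 30 minutes to look for leaks that an ordinary lux meter would miss. Red light is not a substitute, as many animals, including rats and mice, can see by it. Clean surfaces between trials and include unbaited probes so that scent doesn't solve the task.

Eye covers are better when you can't darken the space, as in fieldwork, or when the species can see near infrared, as some fish can. They need several days of habituation and a transparent-cover control, because wearing them can itself change behavior. Landmark removal leaves vision intact, including room geometry and optic flow, so save it for a follow-up asking which visual cues the animals use.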